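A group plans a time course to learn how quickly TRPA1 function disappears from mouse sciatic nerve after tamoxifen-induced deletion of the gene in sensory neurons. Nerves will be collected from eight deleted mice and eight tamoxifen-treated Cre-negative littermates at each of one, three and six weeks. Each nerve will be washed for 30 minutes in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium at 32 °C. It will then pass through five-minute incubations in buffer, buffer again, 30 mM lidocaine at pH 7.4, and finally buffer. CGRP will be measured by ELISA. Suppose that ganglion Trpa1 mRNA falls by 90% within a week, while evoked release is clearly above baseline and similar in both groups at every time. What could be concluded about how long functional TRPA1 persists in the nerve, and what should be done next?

It is tempting to say that TRPA1 protein outlasts its message by at least six weeks. That is conceivable, since channels already in the axon could turn over slowly. But before accepting it, we need to know that this release requires TRPA1.

Could we be seeing mere leakage from the cut nerve? The wash and two baseline incubations argue against that, because release rises with the stimulus. Could deletion have failed? A 90% fall in mRNA makes wholesale failure unlikely, although the remainder might support some function. Tamoxifen itself is controlled, since both groups receive it.

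We might also wonder whether lidocaine should silence the preparation. It blocks sodium channels, but calcium entering through TRP channels can release CGRP without action potentials, so there is no contradiction.

The difficulty is selectivity. At millimolar concentrations, lidocaine activates TRPV1 as well as TRPA1, and TRPV1 is abundant in CGRP-containing fibres. At 30 mM it may also disturb membranes or mobilise intracellular calcium. With TRPV1 intact and extracellular calcium present, we could plausibly get similar release whether TRPA1 had vanished in days or remained throughout. Our Cre-negative controls cannot separate these possibilities, and we have no condition showing that the response falls when TRPA1 is absent.

So we can conclude that the nerves still release CGRP to lidocaine, but nothing about how long functional TRPA1 persists. More animals or later time points would not fix that.

We should replace lidocaine with a low, submaximal concentration of allyl isothiocyanate, since high concentrations can also recruit TRPV1. Before repeating the time course, we should establish that the chosen concentration releases CGRP from control nerves but not from constitutive Trpa1 knockout nerves. During the time course, we should treat each mouse's opposite nerve with a selective antagonist such as A-967079, and follow the antagonist-sensitive release.

We can be very confident that the lidocaine result cannot date the loss. We would expect the selective response to decline in deleted mice, but whether that takes one week or several remains open.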